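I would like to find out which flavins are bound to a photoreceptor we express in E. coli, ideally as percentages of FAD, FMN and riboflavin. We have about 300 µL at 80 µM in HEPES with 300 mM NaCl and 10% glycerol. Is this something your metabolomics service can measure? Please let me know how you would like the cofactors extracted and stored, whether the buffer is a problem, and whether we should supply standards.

Yes, this is a straightforward measurement by reversed-phase LC with fluorescence or MS detection. You have about 24 nmol of protein, which is ample even at partial occupancy.

The simplest option is to send 100 µL of intact protein, snap frozen and wrapped in foil, on dry ice, so that it can be extracted alongside the standards. If you prefer to extract it yourself:

1. Work in dim light, and record an absorbance spectrum first to estimate flavin loading.
2. Mix three 25 µL portions with 100 µL of cold methanol each, vortex, and leave at −20 °C for 30 minutes. Avoid strong acid or prolonged heating, which can hydrolyse FAD to FMN.
3. Spin at about 16,000 g for 10 minutes at 4 °C. Re-extract the pellets with 80% methanol and pool each with its first supernatant. A pellet that stays yellow suggests incomplete extraction or covalently bound flavin.
4. Store the extracts in amber tubes at −80 °C and ship on dry ice with a buffer blank.

Your buffer should be manageable after dilution, with the early salt and glycerol diverted away from the MS. You shouldn't need to supply these common standards, though we'll confirm that at booking. Each flavin needs its own calibration to give molar percentages, because their responses differ considerably.

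Bear in mind that the ratios partly reflect flavin availability in E. coli and may differ in the native host.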